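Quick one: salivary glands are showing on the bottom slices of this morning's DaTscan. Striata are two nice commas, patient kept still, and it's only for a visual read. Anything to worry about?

No, salivary gland uptake is a normal finding on a DaTscan, and you see it whenever the field of view reaches low enough. With two well-formed commas and no movement, you can go ahead with the read. There's no need to repeat or reprocess the scan.

The only thing the glands might affect is the display:

- If they are the hottest thing in the volume, automatic scaling can make the striata look dim. Set the maximum to the striatal peak, or leave the lowest slices out of the displayed range.
- If the striata already reach the top of your usual color scale, leave the settings as they are.

The uptake doesn't mean that thyroid blocking failed, and it doesn't normally need a mention in the report.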